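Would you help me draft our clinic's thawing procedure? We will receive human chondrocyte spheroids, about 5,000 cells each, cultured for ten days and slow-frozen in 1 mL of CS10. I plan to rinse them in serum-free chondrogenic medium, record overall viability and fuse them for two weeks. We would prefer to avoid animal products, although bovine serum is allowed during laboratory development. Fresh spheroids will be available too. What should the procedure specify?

Specify a graded serum wash ahead of that rinse. Even after CS10 freezing, immediate serum-free rinsing kills surface cells, reduces matrix staining and leaves permanent glycosaminoglycan-poor seams in culture. Your overall viability figure could look acceptable throughout.

Thaw at 37 °C and prewarm everything. Put each vial's contents through 10 mL of DMSO-free medium with 90% fetal bovine serum, then 50% serum for five minutes, 10% for five minutes, and finally your chondrogenic medium. Expect viability near 100%, often with some early metabolic lag.

For an animal-free version, try human serum albumin at 2.25, 1.25 and 0.25 mg/mL in place of the three serum steps. It may or may not protect as well, since it supplies only about a tenth as much albumin.

Run both versions beside fresh spheroids. Map dead cells by confocal live/dead imaging with an ethanol-killed control, then compare Alcian blue at the joints after fourteen days at 2% oxygen. If albumin equals serum on both, write it into the procedure. If it falls short, retain serum during development.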